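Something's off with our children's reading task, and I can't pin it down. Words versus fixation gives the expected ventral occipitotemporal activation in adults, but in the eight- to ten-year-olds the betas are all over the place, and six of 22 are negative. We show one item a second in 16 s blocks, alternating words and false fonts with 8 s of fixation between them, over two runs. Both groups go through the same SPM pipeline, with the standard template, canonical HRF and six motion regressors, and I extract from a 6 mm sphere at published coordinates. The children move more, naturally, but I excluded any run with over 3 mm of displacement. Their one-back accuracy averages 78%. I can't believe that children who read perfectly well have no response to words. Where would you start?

I'd start with motion. A 3 mm limit lets through plenty of small jerks that six regressors won't fix. Plot each child's beta against mean framewise displacement, and check whether they fidget during fixation. Add spike regressors for volumes above about 0.5 to 0.9 mm, dropping runs that lose over 20%.

Next is the sphere. The word-selective patch is small and variably placed, so adult coordinates can miss it or land in signal dropout near the ear canal. Overlay the sphere on each child's normalised mean EPI and SPM mask. Then, within a generous occipitotemporal mask, select the top 10% of voxels in one run, extract from the other, and swap. If alignment is poor, try a paediatric template.

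Third is the baseline. Eight seconds barely lets the response recover, and children may not rest during fixation. Look at words versus false fonts too, though that difference can be small at this age. With 78% accuracy, also check for blocks where responding stopped, and model those separately.

The quickest discriminator is words versus fixation in early visual cortex in your six negative children. If that's healthy, suspect the sphere. If it's also erratic, suspect motion, attention or baseline. Should the two runs still disagree after cleaning, you probably need more data, ideally four short runs with 12 to 16 s fixations after mock scanner practice.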